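Dim fluorescent spots appear in stationary cultures of the archaeon Haloferax even when the gene for a tagged, self-assembling protein is uninduced. The promoter leaks, and probably so little protein makes a spot that counting spotted cells cannot distinguish off from on.

Plant cells with an inducible gene for making the hormone auxin also leak, enough to stimulate growth and conceal the benefit of induction. In each case the supposed negative already produces the response.

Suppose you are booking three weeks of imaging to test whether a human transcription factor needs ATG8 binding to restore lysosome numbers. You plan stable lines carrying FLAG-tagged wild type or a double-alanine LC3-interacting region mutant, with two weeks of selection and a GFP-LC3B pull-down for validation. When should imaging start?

The date depends on an incompletely verified negative, whose remaining activity could erase the contrast. The mutant stands where the uninduced cultures do, and rescue, like spots or growth, could look normal, falsely implying ATG8 independence. Here the remainder would be binding, so tighter control of expression won't remove it.

Double-alanine mutants often suffice, but one can lose LC3B while retaining function and most other ATG8 interactions. Schedule accordingly.

1. Also delete the core and C-terminal flank, initially −1 through +8 from the aromatic residue, avoiding folded domains. These boundaries may need adjusting.
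2. Test wild type and both mutants against all six GFP-tagged paralogs and GFP alone.
3. Confirm normal abundance, localization and DNA binding.
4. Start imaging both once either shows strongly reduced binding to every wild-type partner.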